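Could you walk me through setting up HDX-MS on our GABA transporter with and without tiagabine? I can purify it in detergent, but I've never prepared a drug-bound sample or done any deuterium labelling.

Start by getting a peptide map of undeuterated protein with your HDX facility, since coverage is the usual obstacle. Budget about 0.5 mg overall, at 10 to 20 µM in roughly 0.02% DDM. Keep 100 to 150 mM NaCl throughout, because tiagabine binding depends on sodium.

Split one prep, adding 100 µM tiagabine to half and matched vehicle to the rest, with DMSO at or below 1%. Incubate for 30 minutes, and check binding by thermal shift beforehand if you can.

To label, dilute 5 µL into 45 µL of matching D2O buffer, including drug or vehicle so that occupancy holds. A meter reading of 7.0 corresponds to pD 7.4. Label at 20 °C for 10 seconds and 1, 10 and 60 minutes, in triplicate.

Quench with an equal volume of ice-cold phosphate or glycine buffer, pretested to give pH 2.5. Inject immediately onto a pepsin column with chromatography near 0 °C, or snap freeze. Run blanks, as hydrophobic peptides carry over. If coverage is poor, try 2 to 4 M urea and 100 mM TCEP in the quench, or nepenthesin II.

Compare uptake peptide by peptide, remembering that changes reflect conformation as well as drug contact. If you see none, confirm that the protein binds in detergent, then try adding cholesteryl hemisuccinate or moving to nanodiscs.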